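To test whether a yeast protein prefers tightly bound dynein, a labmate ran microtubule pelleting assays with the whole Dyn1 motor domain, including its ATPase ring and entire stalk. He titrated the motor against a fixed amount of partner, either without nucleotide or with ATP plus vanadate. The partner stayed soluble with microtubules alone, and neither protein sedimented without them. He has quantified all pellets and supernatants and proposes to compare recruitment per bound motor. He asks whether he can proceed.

Plot pelleted partner against pelleted motor for each nucleotide condition, as he proposes, and compare the curves where their motor occupancies overlap. ATP plus vanadate weakens microtubule binding, so equal motor inputs will not put equal amounts in the pellet.

Construct boundaries become a concern when dynein's stalk is cut and fused to a carrier such as seryl-tRNA synthetase. The junction then sets the alignment of the helices, and a difference of four residues can leave a supposedly strong-binding domain in the weak state. His protein has a continuous stalk attached to its own ATPase ring. No artificial junction sets that alignment, and nucleotide controls the state in the normal way. He has no reason to build a graft or add a disulfide.

He should subtract background, check that the bands fall within the linear detection range, and compare independent repeats. More partner per bound motor without nucleotide would support a preference for the strong-binding state, although it would not locate the contact within the motor. The analysis can go ahead.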